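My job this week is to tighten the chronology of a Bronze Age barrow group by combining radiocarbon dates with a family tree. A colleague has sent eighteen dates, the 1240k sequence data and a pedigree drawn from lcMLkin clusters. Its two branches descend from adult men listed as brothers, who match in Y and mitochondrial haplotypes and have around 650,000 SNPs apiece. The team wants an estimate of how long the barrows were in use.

The link between those men matters more than any fine tuning of my dating model. If they are father and son, one branch shifts by a generation, roughly 25 to 30 years. Their mitochondrial match does not exclude this, since both parents could carry that haplotype. Nor does their coverage, because lcMLkin can still exaggerate the unshared fraction, k0, enough to suggest brothers. I have no reliable rate for that mistake, so I will verify the first-degree links before modelling.

I will run GLIMPSE on each genome, then ancIBD, and compare counts and totals of segments above 12 cM. Brothers should share about three quarters of the autosomes, and father and son almost everything in fewer pieces.

Next I will trace pseudo-haploid mismatch along each chromosome, divided by the unrelated average, smoothing until the noise is well below 0.25. Brothers will switch among 0.5, 0.75 and 1, while father and son will hold at 0.75.

If both checks agree, their answer enters the model, with other relatives establishing any parent's identity and runs of homozygosity screening for inbreeding. If type or direction stays uncertain, I will date each permissible tree separately.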